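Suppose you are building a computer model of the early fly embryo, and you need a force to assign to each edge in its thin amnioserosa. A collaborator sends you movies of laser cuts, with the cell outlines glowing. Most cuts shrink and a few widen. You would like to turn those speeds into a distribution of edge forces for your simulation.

Before you fit anything, ask what lay under each cut. These cells overlap, so there is often a nucleus down there, and hitting it tends to go with outward movement. That is only a correlation, but fit those speeds and you may give your model tensed edges the embryo never had. Outlines cannot settle it. Ask for new cuts with nuclei in another colour, aimed clear of them, with stacks before and after. Have hits scored blind to direction and listed separately. Then fit the clean cuts, allowing for tension only if some of those still widen.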